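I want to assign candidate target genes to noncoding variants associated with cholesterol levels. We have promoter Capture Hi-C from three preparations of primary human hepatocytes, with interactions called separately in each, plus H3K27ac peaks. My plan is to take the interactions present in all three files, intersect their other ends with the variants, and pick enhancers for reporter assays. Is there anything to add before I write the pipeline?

Best answer: Change how you define "present in all three", or you will discard plausible target genes. Each library samples few of the available ligation products, so a real loop often peaks on different fragments in good replicates. Even when only two replicates must agree, exact matching ranges from under 10% for ChiCMaxima to around half for GOTHiC. Don't choose a caller on that basis, since the calls that agree most can overlap active chromatin least.

After excluding trans and bait-to-bait contacts, find each call's nearest neighbor for the same bait in each other preparation. Plot those distances and set a tolerance, starting from 20 kb. Retain calls supported within it in all three preparations, and only then bring in your variants. If these are CHiCAGO calls, get the final list from a joint run instead.

A match within 20 kb links a promoter to a region, so choosing the enhancer or variant inside it needs separate evidence. Experience with this approach is mixed across labs. Before cloning, compare H3K27ac enrichment in your exact and tolerant lists, and inspect shortlisted loci with both ChiCMaxima and CHiCAGO.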